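What else leaves a sample when you remove the thing you meant to? Baculovirus can ferry genes and loose protein into cultured cells. Filter the concentrated stock to remove contaminants, and the genes still arrive while much of the protein doesn't, probably because the envelope holding it shears.

An enzyme that lifts cells growing out of heart tissue can also overreach. In serum-free medium, later harvests may collapse, probably because the dish's sticky coating was digested. In both cases, a routine step seems to damage something delicate besides its target.

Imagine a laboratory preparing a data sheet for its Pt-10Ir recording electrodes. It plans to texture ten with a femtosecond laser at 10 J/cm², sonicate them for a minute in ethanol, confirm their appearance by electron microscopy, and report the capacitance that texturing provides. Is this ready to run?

Ultrasound, like the filter and the enzyme, acts on everything it reaches. The electrode's fine projections are as exposed as the envelope or coating, while its stout pillars will remain to pass inspection. The data sheet would sell the process short.

Change the cleaning first. Even that one minute can knock 5–10 µm chunks from the texture, lowering capacitance and charge storage. A jet of carbon dioxide snow stabilizes the surface about equally, takes pieces up to just 2–4 µm, and generally retains more performance. Photograph identical spots before and after spraying, choose the lightest treatment that removes the laser's nanoparticle debris, and check that the surface holds through 45 voltage cycles in saline.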